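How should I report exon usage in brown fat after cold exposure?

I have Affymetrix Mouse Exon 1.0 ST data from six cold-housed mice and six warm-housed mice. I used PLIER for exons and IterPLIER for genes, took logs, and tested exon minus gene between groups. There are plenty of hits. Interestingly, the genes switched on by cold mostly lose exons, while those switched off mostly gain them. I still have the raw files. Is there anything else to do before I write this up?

Reprocess first, because your two summaries can create exactly that pattern. IterPLIER gene estimates generally swing further than PLIER exon estimates. When a gene rises, its exons seem to lag and are scored as skipped. When it falls, they seem to fall less and are scored as included. Expression filters and stricter significance cutoffs do not remove this.

Run `apt-probeset-summarize -a rma` twice, once with core probesets supplied through `-s` and once with core meta-probesets through `-m`. Use the log2 output as it is. Filter for detected, uniquely hybridizing exons in genes expressed at both temperatures, then repeat your exon minus gene test.

For both the old and new results, plot the splicing index (ΔE − ΔG) against the gene change (ΔG). Expect a clear downward slope in the old plot and little correlation in the new one. Also tally skipping and inclusion separately for induced and repressed genes. Anything from 30:70 to 70:30 is ordinary, whereas about 90:10, flipping with gene direction, suggests an artifact.

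RMA isn't known to identify individual events more accurately, so verify those by RT-PCR.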